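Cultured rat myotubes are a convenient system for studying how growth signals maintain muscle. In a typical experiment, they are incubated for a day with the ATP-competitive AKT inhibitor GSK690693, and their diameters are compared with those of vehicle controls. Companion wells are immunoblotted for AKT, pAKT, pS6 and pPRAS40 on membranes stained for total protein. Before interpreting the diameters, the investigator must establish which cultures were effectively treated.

The abundance of an inhibited kinase must be measured before it is assumed constant. Long incubations with this drug class can decrease total AKT, with capivasertib at 25–50 µM for 24 hours being one example. Using AKT as a quality standard may therefore eliminate responsive cultures, and using it as a denominator may inflate apparent phosphorylation.

Loading is instead assessed from the stain, and each band is expressed separately:

Fold change = (band/stain in treated wells) / (band/stain in vehicle wells).

A culture qualifies when loading is uniform and both pS6 and pPRAS40 are reduced. A decline in total AKT is compatible with success but unnecessary for it. General fading points to underloading, degradation or death, so viability is checked in parallel.

Myotube responses cannot be assumed from other cells. Although pAKT rises with most such inhibitors, including capivasertib, GSK690693 reportedly lowers it in some cells for unresolved reasons. About three independent pilots should establish its direction and the numerical limits before diameters are measured. A sound rule admits the treated pilots and excludes comparisons between vehicle wells.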